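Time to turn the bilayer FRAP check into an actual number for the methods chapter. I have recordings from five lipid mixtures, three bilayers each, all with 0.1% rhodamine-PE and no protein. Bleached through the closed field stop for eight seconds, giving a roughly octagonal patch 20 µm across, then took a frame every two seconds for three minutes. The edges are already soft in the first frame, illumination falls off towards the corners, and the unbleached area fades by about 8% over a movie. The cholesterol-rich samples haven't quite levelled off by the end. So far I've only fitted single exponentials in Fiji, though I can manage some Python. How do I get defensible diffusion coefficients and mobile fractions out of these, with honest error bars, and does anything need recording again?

Fit a diffusion model that starts from your first postbleach image, which should rescue most of these movies. Exponentials have the wrong shape, and the standard Soumpasis fit assumes a sharp, instantaneously bleached disc. Using the measured pattern accommodates both the octagon and diffusion during bleaching.

1. Subtract the camera offset and divide by a smoothed prebleach image to correct the illumination. If you have none, record a uniform bilayer with the same optics.

2. Correct fading by normalising each frame to a distant unbleached region, ideally over 50 µm from the centre. Nearer regions receive bleached lipid, so for a small field use a separate movie without the bleach.

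3. In Python, blur the first frame's bleach deficit with scipy.ndimage.gaussian_filter, using sigma = sqrt(2Dt) converted to pixels, with t measured from that frame and generous padding. Model later deficits as M times the blurred image plus (1 − M) times the original, and fit D and mobile fraction M by least squares. M is approximate because mobile lipid has already spread, so simulate the eight-second bleach too if the immobile share is substantial.

4. Inspect radial residuals and refit using only the first two minutes. Stable values are reassuring. Fluid bilayers on glass typically give 1 to 4 µm²/s, and less with cholesterol.

5. Average spots within each bilayer, then report the mean and SD across bilayers (n = 3), showing all three points. Errors from the pixel fit will be far too optimistic.

6. Record the cholesterol-rich samples again if M shifts on truncation or trades off against D. A missing plateau doesn't itself imply immobile lipid: at 1 µm²/s, your patch would still be over 10% short at three minutes. Take ten prebleach frames, bleach as briefly as possible, and follow for 15 minutes, slowing to one frame every 15 seconds after the first minute and shuttering between frames. If you can't repeat them, report the observed recovery as a lower bound on M.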